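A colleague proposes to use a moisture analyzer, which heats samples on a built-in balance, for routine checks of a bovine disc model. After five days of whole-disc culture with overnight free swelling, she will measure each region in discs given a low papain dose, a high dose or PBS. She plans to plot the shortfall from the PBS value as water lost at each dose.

An endpoint moisture reading records where tissue finished, whatever instrument supplies it. Control outer annulus can swell in bovine disc culture, so her shortfall could appear even with papain tissue at fresh hydration. Results are mixed between labs, and other doses may behave differently, so she should check her own system.

She should reserve one uncultured day 0 disc per animal, wash it like the others, and measure it immediately with identical analyzer settings. The plot should show every region against both fresh and PBS values, with "water lost" reserved for readings below fresh.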